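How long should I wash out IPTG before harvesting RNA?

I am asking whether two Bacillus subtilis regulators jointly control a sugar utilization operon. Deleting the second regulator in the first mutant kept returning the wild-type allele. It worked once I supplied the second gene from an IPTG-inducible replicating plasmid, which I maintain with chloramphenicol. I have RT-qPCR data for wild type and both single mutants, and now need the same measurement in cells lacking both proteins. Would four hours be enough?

Try to cure the plasmid before choosing any washout time. Needing it to recover the deletion does not show that the finished strain needs it to live. Crossovers can favor the original allele, and a mildly slow mutant can be outgrown before you pick colonies.

Even a long washout leaves basal expression, and a little regulator may make your operon behave much as it does in the single mutant. Chloramphenicol and the cost of carrying the vector can also move transcript levels up or down.

1. Make a frozen stock of your current strain.
2. Grow several separate lines in LB with no chloramphenicol or IPTG. Dilute 1:1,000 each day, roughly ten doublings, and allow several days.
3. Isolate colonies at every transfer and replicate them onto plain and chloramphenicol agar. Keep the first sensitive ones.
4. Verify the two deletions and plasmid loss by PCR. Include a primer pair internal to the complementing gene, to catch a copy surviving anywhere.
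5. Sequence the whole genomes of the parent, your current strain and the cured isolates. A mutation from the construction stage will be in every isolate, however well their results agree.
6. Test anything unexpected before labelling it a suppressor. Put the intact gene into the cured strain and confirm expression. If growth worsens, suspect suppression. If it holds steady, a loss-of-function suppressor is less likely. Also knock out that gene alone in the parent and measure your operon. Publish the complete genotype.
7. Collect RNA and growth curves from the cured double, wild type and both singles together, all without plasmid, drug or IPTG.

Return to the washout if your mutant holds on to the vector while a control loses it easily, or if cured isolates are very sick or suppressor-dependent. Then quantify the leftover regulator and report a depletion.

This advice rests on a single gene pair and has not been compared directly with depletion, so let your own plates and sequences decide viability.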